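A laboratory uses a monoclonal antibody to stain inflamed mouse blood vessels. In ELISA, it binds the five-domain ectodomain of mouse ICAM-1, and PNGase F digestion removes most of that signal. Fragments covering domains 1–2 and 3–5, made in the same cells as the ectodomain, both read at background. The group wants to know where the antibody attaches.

Start from what produces an ELISA signal. The site must be present, carry a suitable glycan and be accessible. A blank well cannot show which requirement failed. New construct boundaries might alter the last two, even in one host, so a single domain can bind strongly when its parent fragment does not. Neither the cause nor the frequency of this is established. It follows that all five domains should be titrated beside both fragments and the ectodomain, with control antibodies for each domain.

The same reasoning limits a positive result, since an isolated domain might display a glycan that the antibody never needs on whole ICAM-1.

Therefore, remove each N-linked site separately from any reactive domain, including sites bearing complex glycans. Over one concentration range, calculate R = mutant area under the titration curve / wild-type area. Values well below 1 suggest contacts, while values above 1 may indicate lost shielding.

Finally, make the candidate mutations, singly and combined, in the ectodomain, and also delete the domain. Lost binding supports the assignment. Unchanged binding means the lead was incidental or other sites compensate.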